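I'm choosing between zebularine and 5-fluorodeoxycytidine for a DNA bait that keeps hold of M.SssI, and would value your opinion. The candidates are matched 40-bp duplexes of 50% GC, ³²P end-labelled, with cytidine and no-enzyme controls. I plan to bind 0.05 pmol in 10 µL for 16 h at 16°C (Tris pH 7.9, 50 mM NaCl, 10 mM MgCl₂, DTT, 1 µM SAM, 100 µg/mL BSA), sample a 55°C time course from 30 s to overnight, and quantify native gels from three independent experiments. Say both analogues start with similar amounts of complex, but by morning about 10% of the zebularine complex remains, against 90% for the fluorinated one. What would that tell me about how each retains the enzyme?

Let's ask what else differs between our two baits. Zebularine pairs less well with guanine, so could we simply be melting that duplex? We have 5 nM of a 40-mer at 50% GC in 10 mM magnesium, which should melt at roughly 75°C. The analogue would have to cost nearly 20°C, whereas a single substitution costs a few degrees. Melting is therefore a poor explanation, and the heated no-enzyme lanes should confirm that.

Could rebinding flatter the fluorinated bait? Free M.SssI is heat-labile, so released enzyme should soon be inactive in both tubes. Repeated recapture is unlikely to sustain 90% overnight.

We can therefore read this as a real difference in retention. Both analogues allow the catalytic cysteine to attack C6. With 5-fluorodeoxycytidine, SAM supplies a methyl group to C5, and the fluorine blocks the elimination that would release the enzyme, leaving an essentially irreversible link. Zebularine forms an adduct that can reverse, so heating gradually removes the enzyme. Its loss doesn't mean it was never covalent, and the 55°C decay doesn't give us its lifetime in the cold. For a bait that keeps hold, we should choose 5-fluorodeoxycytidine and load it with SAM present.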